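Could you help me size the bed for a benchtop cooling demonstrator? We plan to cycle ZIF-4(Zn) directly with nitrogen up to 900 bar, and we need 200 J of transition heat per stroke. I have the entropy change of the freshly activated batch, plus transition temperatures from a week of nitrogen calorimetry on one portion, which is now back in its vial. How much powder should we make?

Size the bed from the powder in that vial. Nitrogen enters the pores and can lastingly change ZIF-4 within hours at your pressure, moving its transition tens of kelvin and deactivating much of it, partly as a dense polymorph. The fresh value could leave your bed roughly ten times too small.

1. Rescan the used portion at ambient pressure, searching well above the original transition. Confirm with timed exposures of fresh portions that the response has plateaued.

2. Quantify its phases by diffraction above and below the transition. Calculate f = 1 − w(dense) − w(untransformed) and ΔS(active) = ΔS(total)/f.

3. Choose the operating temperature from pressurized points taken after the plateau, since vented powder has probably lost some gas.

4. Estimate the minimum mass as m = 200 J/[T × ΔS(total)], using the exposed value. Using ΔS(active) would ignore the dead weight. Verify the heat with isothermal pressure sweeps.

5. Recheck after storage and extended cycling, because output may fall further and reactivation is unproven.

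If that mass is impractical, evaluate fresh powder in a non-penetrating fluid.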